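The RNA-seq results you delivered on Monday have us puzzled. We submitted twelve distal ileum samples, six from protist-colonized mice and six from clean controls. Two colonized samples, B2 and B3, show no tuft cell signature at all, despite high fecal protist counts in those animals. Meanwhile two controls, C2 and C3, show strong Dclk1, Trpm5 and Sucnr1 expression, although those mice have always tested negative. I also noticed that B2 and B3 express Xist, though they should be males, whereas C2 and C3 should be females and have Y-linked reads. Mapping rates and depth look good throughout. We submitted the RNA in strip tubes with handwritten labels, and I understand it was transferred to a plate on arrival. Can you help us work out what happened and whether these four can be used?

This looks like a reciprocal swap of B2 and B3 with C2 and C3. Sex markers and tuft signature both point that way, and biology would not explain the reversed sex. The four are very likely usable. The swap could have happened during labeling or our plate transfer, and we can't yet say which.

1. We will check the plate map, index assignments and any retained tubes, and review Xist and Y-linked genes (Ddx3y, Eif2s3y) in all twelve samples. Please send your tube order and any photographs.
2. Please confirm the animals' sexes from your records. If you have RNA or tissue that never came to us, qPCR for Xist, Ddx3y and Trpm5 would show whether the originals match their labels.
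3. If those checks agree, we will relabel the four and rerun the analysis. Provided sex distinguishes the groups among these samples as you describe, it justifies reassignment independently of the outcome you are measuring.

Sex cannot distinguish the two mice within each pair, and inbred mice rarely have useful SNP differences. Unless records resolve this, use them for group comparisons only, not correlations with individual protist counts.

Please document the correction and check that your conclusions hold without these four. If identity remains doubtful, we can analyze four per group or resequence from retained tissue.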